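How much of a sample must survive for a measurement to work? Bacteria in ethanol-preserved milk might be expected to lose their DNA when an enzyme is added to digest the host's. Nevertheless, for unexplained reasons, enough can escape to reveal even scarce organisms.

Likewise, the detergent Empigen washes many proteins off RNA, but the exon junction complex, which locks around RNA during splicing, holds fast. Capturing one of its subunits still retrieves the RNA. Both assays need only something that the treatment leaves behind.

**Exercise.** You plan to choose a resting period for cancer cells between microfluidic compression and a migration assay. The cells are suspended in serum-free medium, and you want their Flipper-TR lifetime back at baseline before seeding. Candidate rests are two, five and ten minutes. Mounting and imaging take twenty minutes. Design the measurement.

**Solution.** Such short intervals call for arresting the sample, and harsh treatments often spare a readable trace. Paraformaldehyde takes the place of ethanol or detergent, and lipid packing that of the retained nucleic acid. Insisting on living cells would add unplanned recovery and make every rest look sufficient.

Compression's lifetime increase can survive fixation, though how completely is unknown. Stain beforehand with 1 µM probe for 40 minutes at 37 °C. Fix untreated, freshly compressed and rested aliquots in 4% paraformaldehyde for 15 minutes. Verify that cells fixed identically while swollen in half-strength PBS read above full-strength controls. Then choose the shortest rest that matches the fixed baseline.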